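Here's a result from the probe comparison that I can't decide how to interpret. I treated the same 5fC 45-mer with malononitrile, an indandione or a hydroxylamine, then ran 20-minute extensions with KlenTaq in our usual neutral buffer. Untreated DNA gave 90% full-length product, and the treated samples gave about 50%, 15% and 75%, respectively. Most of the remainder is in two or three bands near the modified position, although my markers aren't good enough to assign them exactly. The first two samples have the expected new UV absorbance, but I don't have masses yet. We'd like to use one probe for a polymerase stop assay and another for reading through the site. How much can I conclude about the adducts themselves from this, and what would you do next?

You can provisionally choose the indandione for stopping and the hydroxylamine for read-through, but you can't yet rank the adducts themselves. UV shows that some product formed, without establishing conversion. The indandione's 15% full-length could be unmodified template, while the hydroxylamine's 75% could reflect poor labelling.

I'd get LC-MS on all three first, then purify or relabel any incomplete samples. Repeat the extensions at 5, 20 and 60 minutes beside a dideoxy ladder or synthetic markers ending just before and opposite the site. Bands that chase into full-length product are pauses, whereas persistent bands suggest a useful block.

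Sequence the full-length products too. If read-through needs to reveal the 5fC, malononitrile may be the better choice because A insertion gives a C-to-T signature. At neutral pH, though, KlenTaq also inserts G and may pause after A. If you don't need that signature, test whether 37.5 µM dATP with 150 µM dGTP improves read-through.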